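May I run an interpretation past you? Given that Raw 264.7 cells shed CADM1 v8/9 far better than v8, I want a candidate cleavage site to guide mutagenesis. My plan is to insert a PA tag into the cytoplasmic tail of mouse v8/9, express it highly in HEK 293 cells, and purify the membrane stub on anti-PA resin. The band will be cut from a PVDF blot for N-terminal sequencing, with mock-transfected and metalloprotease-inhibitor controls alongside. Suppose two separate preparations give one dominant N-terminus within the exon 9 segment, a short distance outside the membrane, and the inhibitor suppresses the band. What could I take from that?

A newly made v8/9 molecule in a HEK 293 cell passes through the Golgi, acquires O-glycans on its threonine-rich stalk, and reaches the surface with its PA tag on the cytoplasmic side, away from any sheddase. There it meets human ADAM10 and ADAM17 instead of the mouse macrophage enzymes. Could that move the cut? These proteases are well conserved and choose sites largely by local sequence and accessibility near the membrane, and the substrate is still the mouse protein. Different glycosylation or protease balance could change the rate or shift the preferred bond slightly. To mislead the mutagenesis, however, HEK cells would have to use an unrelated site that happens to lie in the very 11 residues that confer shedding in macrophages. That is unlikely.

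Once cut, the stub waits in the membrane until γ-secretase or lysosomes remove it, and then spends hours in detergent and on resin. Its new N-terminus could be trimmed, or intact CADM1 could be clipped after lysis. Trimming tends to leave ragged ends, however, and cleavage in a cold lysate with protease inhibitors is a poor explanation for a reproducible band suppressed by treating the cells with a metalloprotease inhibitor. Loss of a residue or two remains possible, but would barely move the target region. γ-Secretase lowers the yield without changing the N-terminus of surviving stubs.

The result would identify a sound candidate metalloprotease cleavage site, at the bond immediately before the first sequenced residue. It would also support the idea that exon 9 supplies an accessible site that v8 lacks. Mutagenesis can proceed around that bond, including small deletions or multiple substitutions, because ADAMs often tolerate single changes. Testing those mutants in Raw 264.7 cells, with surface expression checked, will show whether macrophages depend on the same site.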